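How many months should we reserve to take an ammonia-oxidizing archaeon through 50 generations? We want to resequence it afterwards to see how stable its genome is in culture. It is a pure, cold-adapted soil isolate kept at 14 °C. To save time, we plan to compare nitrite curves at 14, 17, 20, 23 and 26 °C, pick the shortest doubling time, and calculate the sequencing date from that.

Nitrite curves arise because cells oxidize ammonia to obtain energy. In balanced growth, each unit of nitrite accompanies a fixed amount of new biomass. Biomass rises exponentially, and once any starting offset is small, nitrite N follows ln N = constant + μt. The slope μ gives a doubling time of ln(2)/μ, so 50 generations take 50 ln(2)/μ.

That calculation assumes that nitrite production reflects growth and that μ stays the same throughout. Consider how little of the run one batch covers. A 20% inoculum regrows fivefold, which is log₂(5), or about 2.3 doublings. Fifty generations therefore need about 22 passages, and the proposed comparison observes only the first.

Metabolism can continue for a while at temperatures that do not sustain growth. A cold-adapted soil archaeon in pure culture can show its highest first-batch slope at a temperature where the slope then falls with every transfer, even past the second. Each passage lasts about ln(5)/μ, so a falling μ lengthens each one in turn. Choosing the largest initial slope can thus give both too warm an incubator and too early a date.

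It follows that the μ in the formula must be one that repeats across transfers. Obtain it this way:

1. Start triplicates from one stock at all five temperatures, and fit the linear portion of each semi-log plot.
2. Subculture the fastest and next warmer sets at their own temperatures, using 20% v/v at 600–700 μM nitrite.
3. Fit μ for every passage. Three passages in total are a sensible start, though no proof of permanent stability.
4. Discard temperatures where μ keeps decreasing, and move one step cooler if neither holds.

Run the experiment at the temperature with the largest stable μ. With that μ in reciprocal days, schedule sequencing about 35/μ days after the start, plus any lag time at transfers.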